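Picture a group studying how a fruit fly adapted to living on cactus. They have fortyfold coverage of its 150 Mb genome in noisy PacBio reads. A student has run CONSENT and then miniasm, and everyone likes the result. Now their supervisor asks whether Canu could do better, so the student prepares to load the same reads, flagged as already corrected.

That flag is what an assembly specialist would spot, because it bypasses Canu's own correction. With CONSENT standing in, contiguity can drop well over tenfold, and perhaps a third of the genome can vanish, however well miniasm did. So start Canu from raw reads. Also try miniasm on raw reads and polish afterwards, since correcting beforehand sometimes breaks up its contigs too. The evidence is narrow, so compare length, contiguity and accuracy on the fly data itself. A toy simulation can miss the problem and pick the wrong winner.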